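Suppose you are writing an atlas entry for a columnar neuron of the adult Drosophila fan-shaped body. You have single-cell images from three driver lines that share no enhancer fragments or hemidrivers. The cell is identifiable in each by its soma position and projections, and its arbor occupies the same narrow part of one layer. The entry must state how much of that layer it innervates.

**1. When would a narrow arbor be doubtful?**

It would be doubtful if known from only one line. At least one split-GAL4 line shows partial fan-shaped body arbors, reportedly even in types that look complete elsewhere. Repeated examples from a line share any distortion it introduces.

**2. Does that apply here?**

No. Unrelated drivers reproduce the shape, which supplies independent confirmation. Columnar neurons also normally cover only part of a layer.

**3. What should the entry say?**

Give the measured arbor width relative to layer width, cite the three lines, and describe the innervation as partial.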